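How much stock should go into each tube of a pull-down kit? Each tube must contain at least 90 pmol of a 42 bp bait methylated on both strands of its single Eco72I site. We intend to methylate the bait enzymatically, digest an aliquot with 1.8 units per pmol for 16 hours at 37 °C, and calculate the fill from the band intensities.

Short duplexes methylated on either strand alone are partly cut in this digest, whereas unmethylated ones are entirely cut and fully methylated ones scarcely at all. Counting all surviving DNA as good bait therefore risks underfilling.

For unmethylated and hemimethylated fractions N and H, cleavage is C ≈ N + hH. Obtain h, the hemimethylated proportion cut, from parallel unmethylated, top-only, bottom-only and doubly methylated controls on a denaturing gel, requiring complete cleavage of the first. Because N + H ≤ C/h, at least 1 − C/h is good bait. Remethylate if that figure is low or negative, and otherwise dispense 90/(1 − C/h) pmol per tube.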